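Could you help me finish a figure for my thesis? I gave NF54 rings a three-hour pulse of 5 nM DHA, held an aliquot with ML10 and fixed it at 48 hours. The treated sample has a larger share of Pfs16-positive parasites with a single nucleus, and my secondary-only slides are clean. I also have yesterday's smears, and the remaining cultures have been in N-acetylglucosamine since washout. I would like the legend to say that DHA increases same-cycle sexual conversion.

Keep those cultures until day 4, counting the pulse as day 0, because your legend depends on what develops in them. DHA-treated rings can show extra Pfs16 positivity without yielding extra gametocytes. Clean antibody controls do not settle this, and neither does a single nucleus, since stalled asexual parasites can have just one.

1. Read total parasitaemia for each arm from yesterday's day-1 smears.
2. At about 96 hours after invasion, make Giemsa smears and count only obvious D-shaped or elongated gametocytes per red cell.
3. Plot 100 × day-4 gametocytaemia / day-1 parasitaemia, and show the gametocytaemia itself alongside.
4. Take a later pair of smears to catch delayed development, and check in an unblocked culture that most parasites survive your dose.
5. Put the fluorescence data in a separate panel labelled "Pfs16 positivity".

Keep your proposed legend only if the smears or an independent reporter also show an increase. Otherwise, write that marker positivity rose but increased conversion was not demonstrated. This mismatch has been little studied, so let your own paired readouts decide.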